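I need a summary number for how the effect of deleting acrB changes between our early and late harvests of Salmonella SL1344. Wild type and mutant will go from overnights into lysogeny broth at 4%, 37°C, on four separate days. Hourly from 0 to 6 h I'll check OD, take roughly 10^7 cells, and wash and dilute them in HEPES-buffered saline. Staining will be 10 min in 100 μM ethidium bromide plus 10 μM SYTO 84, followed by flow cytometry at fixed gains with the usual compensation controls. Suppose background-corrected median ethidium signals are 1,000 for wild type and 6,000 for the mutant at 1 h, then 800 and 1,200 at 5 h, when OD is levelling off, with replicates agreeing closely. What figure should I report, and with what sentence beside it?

The deletion's effect at each harvest is best expressed relative to the matched wild type: 6,000/1,000 gives 6.0 at 1 h, and 1,200/800 gives 1.5 at 5 h. Later cells are smaller and contain less nucleic acid, which could lower fluorescence, but shared scaling cancels within each ratio. It would not cancel in the raw differences of 5,000 and 400.

Lysogeny broth runs short of usable carbon as cultures grow, so the late response could partly depend on the medium. However, that depletion is part of how growth slows in this broth, and both strains experience it. It could affect extrapolation to other media, but it does not bias the comparison between these harvests. Naming the medium is sufficient.

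The figure to report is a fourfold reduction in the mutant-to-wild-type ratio, equivalent to a late-to-early ratio of 0.25. It should be calculated for each day and presented as the geometric mean with a confidence interval from the four log values. A suitable sentence is: “In lysogeny broth, the effect of deleting acrB on ethidium accumulation, measured as mutant relative to wild-type median fluorescence, fell fourfold, from 6.0 at 1 h to 1.5 at 5 h as growth levelled off.”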